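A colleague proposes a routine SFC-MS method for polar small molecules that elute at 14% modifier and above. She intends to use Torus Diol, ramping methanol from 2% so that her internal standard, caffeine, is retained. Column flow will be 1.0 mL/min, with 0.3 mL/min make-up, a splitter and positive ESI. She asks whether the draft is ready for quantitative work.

She should raise the initial modifier to about 10%. As drafted, caffeine will show an area RSD of around 15% and pass it into every ratio. Retention will look stable, and the make-up flow won't prevent the scatter, which probably comes from spray pulsation. The case for a higher start improving precision at no cost to separation rests on informal observation, so she should record six injections from each start by both MS and UV. If caffeine's MS scatter falls and her first analytes remain resolved, she should adopt 10%.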